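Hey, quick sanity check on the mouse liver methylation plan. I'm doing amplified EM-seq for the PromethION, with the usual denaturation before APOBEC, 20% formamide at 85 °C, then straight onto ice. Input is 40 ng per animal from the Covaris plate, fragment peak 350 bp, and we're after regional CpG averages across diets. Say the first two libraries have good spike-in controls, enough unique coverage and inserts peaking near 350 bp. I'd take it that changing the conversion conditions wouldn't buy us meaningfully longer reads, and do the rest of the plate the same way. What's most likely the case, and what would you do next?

Gentler conversion could only lengthen your reads if the current conditions were breaking or losing the longer molecules. You start with a 350 bp peak and recover inserts peaking near 350 bp, so there is little sign of either. Heat damage and PCR preference for short templates could matter with fragments of several kilobases, but here the Covaris has already set the length.

The DNA could also work against the enzyme by reannealing after denaturation, since APOBEC needs single strands. With only 40 ng of a mammalian genome, formamide and immediate chilling, unique sequences have very little chance of finding their partners. Abundant satellites and hairpins can pair faster than the spike-ins would reveal, but that would affect local conversion rather than length, and should contribute little to averages over uniquely mapped regions.

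Low input could cost you complexity during amplification, but your unique coverage answers that. Differences between diets, such as liver fat, are also unlikely to alter the chemistry once the DNA has been purified and matched for input.

Your reading is very likely right, and changing conversion conditions would not buy meaningfully longer reads. Those would require less sheared starting DNA, which regional CpG averages don't need. Run the rest of the plate the same way.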